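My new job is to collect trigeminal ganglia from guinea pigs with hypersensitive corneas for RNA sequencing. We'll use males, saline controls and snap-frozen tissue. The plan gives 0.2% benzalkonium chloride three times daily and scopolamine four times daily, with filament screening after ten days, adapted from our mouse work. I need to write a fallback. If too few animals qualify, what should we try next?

The schedule comes from another species, and the screen relies on a response from tissue we're actively damaging. Under those conditions, a missing response needn't mean too little induction or irreversible loss. It can be a passing stage on the way to the opposite state.

For this regimen, that is the known course, though the evidence is thin. Around day 10 the cornea is edematous, sometimes ulcerated and almost insensitive, probably from acute injury. So I expect the screen to disappoint. Raising the concentration would risk worse ulcers, stopping would abandon the model before it develops, and harvesting anyway would attach a hypersensitivity label to RNA from the numb phase.

The next thing to try is more time at the same doses, since these corneas become hypersensitive by day 21 under continued exposure. In fact, I'll ask to make that the primary plan. We'll record sensitivity before induction and arrange veterinary checks and humane endpoints for the ulcer period. On day 21, I'll select animals that are more sensitive than controls, with persistent staining and low tear production but little remaining edema or ulceration. Any others get a welfare review and a later retest. Both agents continue until collection.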